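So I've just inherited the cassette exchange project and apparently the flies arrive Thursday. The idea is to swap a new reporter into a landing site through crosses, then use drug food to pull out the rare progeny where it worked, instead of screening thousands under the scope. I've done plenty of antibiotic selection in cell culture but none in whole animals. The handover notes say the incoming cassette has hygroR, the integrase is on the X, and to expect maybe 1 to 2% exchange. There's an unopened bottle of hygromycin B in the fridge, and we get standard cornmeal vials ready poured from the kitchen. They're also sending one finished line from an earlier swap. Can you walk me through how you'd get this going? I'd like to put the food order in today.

Order plain cornmeal vials today, about 150 to start and without live yeast, and add the drug yourself. Ask how much food each holds. Your first job is a kill curve while the stocks expand.

1. Keep all arrivals on plain food, with backups.
2. Test 0, 20, 35, 50, 75 and 100 µg/mL hygromycin in triplicate. For 10 mL of food, 50 µg/mL takes 10 µL of 50 mg/mL stock. Dilute each dose into 150 µL of water, prick the food, add it and let it dry for a day or two. Wear gloves, as it's toxic.
3. Compare the landing-site stock with progeny of the outcrossed finished line, after confirming it carries hygroR. Allow three days of laying at 25°C and count adults through day 21. Choose the lowest dose that kills all sensitive flies but spares single-copy carriers.
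4. Cross to combine integrase, donor and landing site on plain food, using integrase virgins so sons inherit it. Ask whether any step needs heat shock.
5. Outcross those flies on drug food. Aim for 1,000 to 2,000 eggs across 20 to 30 vials, keeping independent events separate.
6. Breed survivors, check both junctions by PCR, balance, and remove the integrase.

Look up the promoter on hygroR before the kill curve. If it's Hsp70, plan to heat shock during selection, since uninduced expression can be too weak to save your rare carriers. Submerge vials three quarters deep in a 37°C bath for 30 minutes on days 1, 3, 5 and 7 after setup. The need can vary by site, so run the curve with and without shocks.

Check now whether the unexchanged donor also expresses hygroR. If so, you must exclude its chromosome using markers, or those flies will swamp your real events.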